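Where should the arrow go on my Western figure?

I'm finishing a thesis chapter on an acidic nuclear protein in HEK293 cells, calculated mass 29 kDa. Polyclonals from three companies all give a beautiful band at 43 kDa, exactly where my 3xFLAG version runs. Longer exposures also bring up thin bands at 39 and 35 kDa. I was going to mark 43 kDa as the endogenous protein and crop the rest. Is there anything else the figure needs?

Leave the blot uncropped, because any of those bands could be yours. Look up the three immunogens first. Companies often choose overlapping stretches, so their products can all light up the same abundant bystander. Your standard doesn't settle it either: FLAG is acidic and can hold a protein back more than its mass suggests. The native protein may well be one of the thin bands underneath.

The most useful experiment is a knockout or strong knockdown, checked yourself at the transcript level. Run it beside the same amount of parental lysate and probe with all your antibodies, including one against a nonoverlapping region. Expose long enough to judge 35, 39 and 43 kDa individually.

Also transfect untagged cDNA, the FLAG version and empty vector, and blot them together with an antibody to the protein itself.

Your arrow belongs on the band that fades with depletion, shows up with antibodies to separate regions and runs with the untagged product. Don't just subtract a few kilodaltons for the tag. Evidence on the size of such shifts is thin, and those transfections will show you yours. Until then, label sizes only.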